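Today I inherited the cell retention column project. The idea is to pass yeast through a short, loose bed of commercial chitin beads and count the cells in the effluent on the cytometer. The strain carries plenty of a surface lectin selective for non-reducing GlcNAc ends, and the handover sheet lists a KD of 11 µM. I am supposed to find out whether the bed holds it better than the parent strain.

The routine choice is to pack washed resin directly, but both strains might then run straight through. Reachable chain ends may be too scattered for a passing cell to grip several. I should nick the resin with a limited chitinase treatment, keeping the beads whole, and flush out the competing sugars before loading. I will pack an untreated bed too and run each strain through each type, with the parent revealing physical trapping. The evidence comes from brief batch binding, so these paired columns must establish whether the benefit survives flow.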